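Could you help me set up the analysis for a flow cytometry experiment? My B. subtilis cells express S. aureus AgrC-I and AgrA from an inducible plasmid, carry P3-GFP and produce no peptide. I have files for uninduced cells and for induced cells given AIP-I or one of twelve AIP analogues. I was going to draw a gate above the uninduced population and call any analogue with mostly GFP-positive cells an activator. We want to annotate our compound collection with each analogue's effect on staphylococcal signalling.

You need more tubes before assigning labels. Native inhibitors such as AIP-III can produce well over half the cognate response in Bacillus, and measuring single cells does not change that.

1. Repeat the run with induced cells plus vehicle as the baseline. Basal AgrA activity could push nearly all of them through your gate, with AIP-I adding only another doubling. If so, examine an AgrA-only strain and try less inducer, watching growth and inhibitor responses.
2. Take median GFP, M, within a consistent scatter gate. Compute (M_analogue − M_vehicle)/(M_cognate − M_vehicle) against saturating AIP-I, allowing negative values.
3. Add AIP-II and AIP-III separately to learn where known inhibitors fall. Expectations come from bulk readings, so establish your own values.
4. Most importantly, pair every analogue with AIP-I. One that brightens cells alone but dims the AIP-I response is a partial agonist here and possibly a native inhibitor.
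5. Compare potency across dilution series.
6. Enter a staphylococcal annotation only after an S. aureus reporter confirms the direction.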